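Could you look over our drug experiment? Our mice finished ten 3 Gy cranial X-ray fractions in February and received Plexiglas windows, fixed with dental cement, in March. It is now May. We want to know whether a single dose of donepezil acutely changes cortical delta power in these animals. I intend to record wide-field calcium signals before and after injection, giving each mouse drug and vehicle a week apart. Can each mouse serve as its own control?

Yes. Before-and-after imaging becomes suspect when X-rays pass through an implanted Plexiglas and cement window between recordings, since the window may lose clarity. Your windows went on after the course ended and were never exposed, so proceed with the crossover.

Randomize the order of drug and vehicle, hold illumination and camera settings fixed, and monitor arousal and movement. Correct fluorescence for hemoglobin absorption and calculate power at 0.5–4 Hz. For each session, take the log ratio of postinjection to preinjection power, then compare drug with vehicle in a paired analysis.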